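Anyone glancing at gently isolated Arabidopsis leaf hairs after a quick Toluidine Blue stain might decide that they lack pectin. They color well after an hour, and roughly handled hairs color in minutes, probably because injury admits the dye. In general, a treatment timed on exposed material says little about material behind an intact barrier.

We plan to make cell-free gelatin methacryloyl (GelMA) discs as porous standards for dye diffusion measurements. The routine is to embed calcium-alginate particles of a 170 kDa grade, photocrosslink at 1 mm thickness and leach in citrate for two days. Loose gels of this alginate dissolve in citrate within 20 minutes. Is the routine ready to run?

The 20-minute figure describes exposed material, like the roughly handled hairs. Embedded alginate must also cross the GelMA, and its long chains probably struggle to do so even with their calcium gone. Pores assumed to hold only buffer could contain charged polymer, distorting the diffusion values.

Extra time solves the staining problem, but dissolved alginate of this size can stay in GelMA beyond two days. Experience is mixed across labs, so shorten the chains and verify removal before adopting the routine.

1. Stir 20 mg/mL alginate, covered, at 80 °C for three days to reach about 16 kDa.
2. Dialyze against water with 3.5 kDa tubing, freeze-dry and prepare the particles.
3. Cast pilot discs with fluorescein-labeled alginate, including an unheated control.
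4. Leach for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline.
5. Compare images taken before and after leaching. The shortened alginate's signal should vanish, including at the center. If it persists, leach longer and check chain length.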